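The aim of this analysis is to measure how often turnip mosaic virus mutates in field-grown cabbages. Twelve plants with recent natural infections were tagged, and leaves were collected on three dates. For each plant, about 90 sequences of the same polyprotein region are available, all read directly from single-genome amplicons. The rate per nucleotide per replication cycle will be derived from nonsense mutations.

A genome carrying a premature stop can still leave descendants, probably because intact genomes in its cell supply the missing proteins. Scoring every carrier as a new mutation would thus bias the rate upward. At this depth, ordinary polymerase errors almost never produce the same stop twice.

1. We will look first for editing-like hotspots, including context-dependent G-to-A excess and stops shared by many plants. Those sites will be analysed apart, and their repeats will be merged only with evidence of a common origin.

2. Other single-base stops will be identified against the founder consensus, and all three dates will be combined for each plant.

3. Stops sharing a position and substitution will form one event, unless they come from different plants or clearly different founders. These events sum to N.

4. Possible stop-creating substitutions at retained sites will be summed over every sequence, identical or not, to give T.

5. We will report 3N/T, assuming equally likely substitutions, with an exact binomial interval.

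Persistence is not established for these plants, so we will check repeats for linked mutations and present the unmerged estimate alongside. Inherited singletons and reverse transcription errors may still inflate the result.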